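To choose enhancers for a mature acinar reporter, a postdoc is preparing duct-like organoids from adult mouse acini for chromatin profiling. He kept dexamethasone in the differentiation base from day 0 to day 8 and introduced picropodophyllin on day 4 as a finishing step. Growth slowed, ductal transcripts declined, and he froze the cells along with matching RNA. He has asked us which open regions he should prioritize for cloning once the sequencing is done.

These cells may be too immature to guide enhancer selection. Each drug promotes the start of redifferentiation yet opposes its completion, and he supplied both during maturation. Slower growth and fading ductal transcripts can hide that problem. We recommend a new culture with dexamethasone (10 µM) and picropodophyllin (0.2 µM) present together for days 0–4 only, followed by complete medium replacements without them on days 4 and 6. He should check day 8 Amylase and Cpa1 against his saved RNA, and profile the preparation that expresses them more strongly.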